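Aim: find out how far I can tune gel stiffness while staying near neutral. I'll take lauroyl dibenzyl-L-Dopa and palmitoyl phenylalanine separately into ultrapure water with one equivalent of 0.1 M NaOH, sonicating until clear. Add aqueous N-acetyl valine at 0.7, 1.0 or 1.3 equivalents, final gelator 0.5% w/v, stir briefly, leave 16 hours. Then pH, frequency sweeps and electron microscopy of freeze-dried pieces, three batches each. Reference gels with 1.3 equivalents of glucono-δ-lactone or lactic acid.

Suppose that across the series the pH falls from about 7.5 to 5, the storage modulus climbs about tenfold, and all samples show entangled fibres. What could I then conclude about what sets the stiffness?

I could conclude that stiffness is set mainly by how far the acid protonates the gelator. More acid converts more soluble carboxylate into the neutral form and reduces repulsion between fibres, giving a denser, better connected network. Gelator and sodium concentrations stay constant across the series.

Could acetyl valine be building into the fibres too? It would need to leave water in quantity, but it has only an acetyl and an isopropyl group, with no long chain or aromatic ring. Its pKa is roughly 3.5 to 4, so even at pH 5 it is over 90% anion, and at roughly 10 mM it is freely soluble. It should stay in solution as the sodium salt, leaving protonation to explain the tenfold change.

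The lactone and lactic acid gels will show how much acid identity and acidification rate matter at similar final pH. Entangled fibres throughout fit one type of network at different densities.

For near-neutral gels I have only the softer part of the range, since the full tenfold gain means going to pH 5. Next I'll try finer steps between 0.7 and 1.0 equivalents.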